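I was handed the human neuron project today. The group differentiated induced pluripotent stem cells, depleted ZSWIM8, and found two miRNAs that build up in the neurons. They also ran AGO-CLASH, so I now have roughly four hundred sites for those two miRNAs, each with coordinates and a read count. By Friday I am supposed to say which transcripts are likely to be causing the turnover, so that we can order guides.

My first impulse is to sort by reads, but what would that measure? It would mix expression, binding and ligation efficiency, mostly for ordinary targets. I need sites whose 3′ pairing can reshape AGO, and those may have few chimeras.

So I will keep the sparse peaks, add about 10 nucleotides upstream to every peak, and fold the duplexes. I want perfect seed matches in UTRs or noncoding RNAs. More than seven straight mismatches after the seed disqualifies a site, as does lacking six straight pairs in the miRNA's last 13 nucleotides. Vertebrate phyloP must be positive for the seed match and, separately, the 3′-pairing segment.

Then comes the real ranking. I will give RNAhybrid only the miRNA's 3′ region and take the three most negative sites per miRNA.

Can I trust this in human neurons? Other groups' results are mixed, and I will miss unconserved triggers, so I should see whether CYRANO comes out near the top for miR-7. Even if two guides raise a miRNA without its passenger, I will want a site deletion before believing it.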